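A gene trap is meant to silence a mouse gene by interrupting its message with inserted DNA. Yet a trap can spare retinal cells that outright deletion affects, probably because some message is spliced around the insert. Those cells then seem not to need the gene.

An instruction to stop aiming is meant to isolate unconscious adaptation in people reaching with a rotated cursor. Some deliberate aiming probably persists, making unconscious learning look better on a second exposure. Both methods count a suppressed contribution as absent, and so misassign what it produces.

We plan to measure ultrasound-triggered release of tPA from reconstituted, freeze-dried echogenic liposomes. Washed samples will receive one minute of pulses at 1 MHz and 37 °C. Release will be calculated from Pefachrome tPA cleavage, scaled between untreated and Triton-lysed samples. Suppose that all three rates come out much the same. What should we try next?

The untreated liposome is trusted as the trap and the instruction were. If its cargo already contributes to the rate, release will add little, and an effective pulse could be abandoned. Here, though, the remainder can be put to use, because the barrier treats peptides and proteins differently.

Enclosed tPA in these liposomes can cleave small substrates while remaining protected from PAI-1. Findings are mixed across laboratories, so establish this before raising the acoustic pressure. Incubate samples for five minutes with a two- to fourfold molar excess of active PAI-1, dilute 40-fold, and divide each rate by its uninhibited counterpart. Repeat after lysis with 0.5% Triton, which should leave only a few percent. Survival above that background represents enclosed enzyme, however much it resembles a failed control. Measure release as the fall in this protected fraction after ultrasound, confirming that total activity holds steady.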